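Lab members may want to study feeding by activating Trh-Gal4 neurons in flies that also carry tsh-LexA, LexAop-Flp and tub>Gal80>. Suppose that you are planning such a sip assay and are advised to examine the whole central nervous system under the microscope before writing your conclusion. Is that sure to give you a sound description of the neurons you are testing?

Yes, for identifying the labeled cells within detection limits, though it cannot show which ones change feeding. Without it, you would overlook this line's lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons.

1. Image the tagged effector in several brains and cords of your assay genotype, because those are the cells you stimulate.
2. Include the full driver and effector-free siblings at identical settings, to establish sensitivity and background.
3. Because activation reaches every labeled group, credit longer sips in starved flies to cord, SEL and PLP together until each is tested separately.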